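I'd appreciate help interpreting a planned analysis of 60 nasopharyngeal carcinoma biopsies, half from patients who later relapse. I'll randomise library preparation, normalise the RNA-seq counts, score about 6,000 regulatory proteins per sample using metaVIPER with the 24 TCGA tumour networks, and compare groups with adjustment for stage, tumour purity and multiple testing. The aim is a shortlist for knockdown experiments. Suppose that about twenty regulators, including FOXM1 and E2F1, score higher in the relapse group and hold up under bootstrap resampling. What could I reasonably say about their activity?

Let's trace the signal from the biopsy to the score. We begin with RNA from tumour cells and, in this cancer, many lymphocytes. Immune cells could contribute to a regulator's score, but we have adjusted for purity, and the remaining imbalance would need to be substantial and consistently tied to relapse. Randomised library preparation and normalisation then give technical differences little opportunity to follow outcome.

Next, we turn expression into activity using target lists from other tumours. Targets peculiar to nasopharyngeal carcinoma, including some driven by Epstein–Barr virus, get left behind here. However, metaVIPER combines networks so that those giving strong enrichment carry more weight, and the collection includes head and neck and lung squamous cancers. A poorly matched target list mostly dilutes the signal. To create a false hit, its wrong targets would have to move together with relapse. That is possible for an occasional lineage-specific regulator, but FOXM1 and E2F1 control cell-cycle genes that are well conserved across tissues, so borrowed networks are unlikely to explain their scores.

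Finally, we attach a protein's name to each set of targets. FOXM1, E2F1 and other cell-cycle regulators have overlapping, co-expressed targets, so several of our twenty may reflect one proliferation programme. This limits how many independent mechanisms we can claim, but it leaves the group difference intact, and knockdown is the right way to find which regulators matter.

We can reasonably say that these regulators have higher inferred activity in tumours that later relapse, after adjustment for stage and purity, with FOXM1 and E2F1 pointing to a stronger proliferative programme. That is a sound shortlist, although it does not yet show that they cause relapse. We should group candidates by shared targets, choose representatives expressed in nasopharyngeal carcinoma cells, and check that each knockdown shifts its predicted targets as well as the phenotype.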